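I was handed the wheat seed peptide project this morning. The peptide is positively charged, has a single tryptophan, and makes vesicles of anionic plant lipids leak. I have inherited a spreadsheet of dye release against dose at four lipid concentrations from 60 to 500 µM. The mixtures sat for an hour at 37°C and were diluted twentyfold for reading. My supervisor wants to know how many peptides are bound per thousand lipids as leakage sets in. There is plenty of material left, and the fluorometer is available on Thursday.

My first thought is to pick a low leakage level, plot the required dose P against lipid L, and fit P = x(L + W/K). That would give bound peptide per lipid, x, and the partition coefficient, K, with water at W = 55.3 M.

But nothing in that spreadsheet counts bound peptides. Dye escape is irreversible and follows several membrane events, which may be why leakage can give a K several times the fluorescence value. At my lower lipid concentrations, that could turn a mostly free peptide into an apparently mostly bound one, and a straight line would give me no warning. I cannot just divide by something, either, since the gap is thinly documented. I need to measure free peptide.

So on Thursday I will make dye-free mixtures covering the incubation concentrations, meaning those before the twentyfold dilution. I will keep the buffer, the temperature and the full hour, as equilibration can take that long. I will excite at 280 nm, collect whole emission spectra with the stirrer running, and subtract a matching vesicle blank from each.

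I also need a known concentration of peptide alone. One log-normal band should describe it, peaking around 355 nm. For each mixture I will lock that band's position and width, let its amplitude vary, and add a second log-normal band with all three parameters adjustable. That spares me a fully bound reference.

Free peptide is then F = reference concentration × (sample free-band amplitude/reference amplitude). From there, x = (P − F)/L and K = xW/F. My supervisor's number is 1000x at the doses where leakage begins.

Could I measure one K and reuse it? No, it can move up and down with either concentration, so I will interpolate between neighbouring samples.

Before reporting, I want the second band blue-shifted, around 330–335 nm if the tryptophan is buried. Without a shift, this method cannot work. I will also confirm that x lies between zero and P/L, and check these same mixtures for aggregation by dynamic light scattering.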